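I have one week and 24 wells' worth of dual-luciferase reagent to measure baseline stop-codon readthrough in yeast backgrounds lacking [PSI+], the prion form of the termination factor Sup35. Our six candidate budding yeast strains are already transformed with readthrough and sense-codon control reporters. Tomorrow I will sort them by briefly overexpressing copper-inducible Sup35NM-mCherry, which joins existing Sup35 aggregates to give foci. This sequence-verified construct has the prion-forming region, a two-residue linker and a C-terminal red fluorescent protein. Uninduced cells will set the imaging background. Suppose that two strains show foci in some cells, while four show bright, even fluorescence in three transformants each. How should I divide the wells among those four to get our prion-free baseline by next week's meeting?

Four strains, two reporters and three cultures would use exactly 24 wells, so the arithmetic is easy provided that even fluorescence means no prion. What else could separate those four from the two with foci?

Poor induction does not fit the brightness, and an odd clone does not fit agreement among three transformants. Sequencing excludes a faulty construct. But all of that establishes only that red protein is made, and the test needs it to remain attached to Sup35NM. From what I know of these proteins, NM is largely disordered and vulnerable to proteolysis, whereas mCherry stays fluorescent when cut free. Your backgrounds may differ in protease activity, and the short linker gives no assurance against cleavage nearby. A strain that clips the fusion would glow evenly in every transformant, even while carrying [PSI+], and uninduced cells would not reveal it.

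Do the two strains with foci answer that worry? They show that the fusion can aggregate in some cells of those backgrounds, which says little about its integrity in the other four. Cleavage is only a risk, but a missed prion would raise readthrough, the very quantity you want, and would pass for ordinary strain variation.

A blot could reveal cleavage, though finding it would leave you without a baseline. Comparing cured and untreated cells would consume your replication. Since you need prion-free values, it is more useful to remove the prion directly. Millimolar guanidine hydrochloride is known to inhibit Hsp104, so that [PSI+] is diluted out as cells divide.

I would start both reporter versions of all four strains today in selective medium with about 3 mM guanidine, keeping them dividing by serial dilution for roughly twenty generations over three or four days. Carry three separate lines of each, then give them a day without guanidine or added copper before assaying. Spend six wells per strain, three for each reporter, and present the ratios as baselines for guanidine-cured derivatives. I am fairly confident that this fits your week and gives the prion-free numbers you need.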